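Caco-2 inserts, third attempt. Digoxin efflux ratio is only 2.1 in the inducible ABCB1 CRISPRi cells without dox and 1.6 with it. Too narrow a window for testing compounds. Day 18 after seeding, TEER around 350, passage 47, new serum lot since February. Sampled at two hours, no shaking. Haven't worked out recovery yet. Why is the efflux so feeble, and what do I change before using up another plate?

Your uninduced cells are the problem, and I'd first suspect CRISPRi repression without dox, from leakiness or tetracyclines in the new serum. Healthy Caco-2 monolayers usually give digoxin ratios well above 5.

1. Check for unintended knockdown. Compare ABCB1 by qPCR or rhodamine 123 accumulation, with and without 1 µM elacridar, in parental and uninduced cells in ordinary wells. Use both current and tetracycline-free serum, allowing a week or more for recovery. Rescue by serum implicates the lot, while persistently low expression only in your line suggests leak or clonal variation.
2. If parental cells are also weak, suspect the culture. Thaw an earlier passage and grow inserts for 21 to 25 days.
3. Unstirred layers can compress the ratio. Shake at about 100 rpm at 37°C, use 5 µM digoxin with pH 7.4 on both sides, and sample at 30, 60 and 120 minutes.
4. Leaks or losses can distort it. Your TEER is reasonable, but include Lucifer yellow. Calculate recovery from your existing data now if you sampled the donors, aiming for over 80%.

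Then pilot a few inserts with parental, uninduced and induced cells, plus elacridar controls, which should give ratios near 1. If the uninduced ratio stays below about 5, choose another clone, or test compounds in parental Caco-2 or MDCK-MDR1 cells with and without inhibitor.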